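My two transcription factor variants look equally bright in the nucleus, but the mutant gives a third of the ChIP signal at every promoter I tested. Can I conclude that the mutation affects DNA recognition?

No, not yet. You have shown that less mutant is recovered with those promoters, but equal nuclear brightness does not mean equal amounts of protein able to bind. A uniform threefold drop suggests a general defect or a recovery difference, whereas altered sequence preference usually affects some sites more than others. A general loss of DNA affinity remains possible, especially if the residue contacts DNA.

I would work through the alternatives in this order, starting with the quickest checks.

1. There may be less intact mutant protein. A cleaved fluorescent tag still glows, so run a western on nuclear extracts and compare the full-length bands. If they differ, match expression on that basis and repeat.

2. The mutant may be recovered less efficiently. Blot the input, unbound and precipitated fractions under ChIP conditions, and use an antibody against a shared tag if the mutation could affect the epitope. Losing a lysine near the DNA can also reduce formaldehyde crosslinking.

3. The protein may fold, dimerise or bind a partner poorly. Any of these lowers occupancy with the DNA contacts intact. Check solubility and co-immunoprecipitation, and see where the residue sits in a structure or prediction.

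4. The chromatin preparations may differ. Process at least three biological replicates side by side, with spike-in chromatin, a negative region and an unrelated control ChIP. Compare percent input, since fold enrichment is sensitive to noisy background.

The direct test is to titrate both purified proteins against a labelled binding site by gel shift or fluorescence anisotropy, with a scrambled site as a control. Keep the probe well below the Kd and span roughly a hundredfold either side of it. Weaker binding by a properly folded, normally dimerising mutant would support your conclusion, while equal binding would point towards partners or chromatin. If purification is difficult, use extracts matched for full-length protein.

For now, you can say that the mutation reduces promoter ChIP signal despite similar nuclear fluorescence.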